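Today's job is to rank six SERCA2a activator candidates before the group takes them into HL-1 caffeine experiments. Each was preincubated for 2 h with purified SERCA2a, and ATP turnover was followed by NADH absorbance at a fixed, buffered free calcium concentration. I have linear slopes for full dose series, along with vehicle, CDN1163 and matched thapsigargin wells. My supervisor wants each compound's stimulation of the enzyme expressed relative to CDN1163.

The usual approach is to set CDN1163 to 100%, and its flaw appears in caffeine assays on intact HL-1 cells. There the compound can greatly slow cytosolic calcium clearance, possibly through Na⁺/Ca²⁺ exchange, which may inflate the reference peak.

These slopes, however, come from purified enzyme. There is no plasma membrane, no exchanger and no calcium transient to clear, so I can use the usual scale.

I will convert the slopes to rates and subtract the matched thapsigargin rates. Then I will calculate 100 × (compound rate − vehicle rate) / (CDN1163 rate − vehicle rate), using one fixed CDN1163 dose that stimulates clearly above vehicle. After plotting against dose, I will rank by maximal stimulation and EC₅₀, giving an EC₅₀ only where the curve levels off.

My supervisor gets the table as requested. It ranks the compounds on the enzyme, and their potency and order may turn out differently in cells.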